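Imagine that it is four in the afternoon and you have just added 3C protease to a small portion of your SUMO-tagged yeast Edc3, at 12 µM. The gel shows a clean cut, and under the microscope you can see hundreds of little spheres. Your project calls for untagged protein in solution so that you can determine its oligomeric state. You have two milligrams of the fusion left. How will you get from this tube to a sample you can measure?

Many of you would go home, then add salt tomorrow, dilute threefold and spin. You could lose most of your protein that way. Edc3 condenses below one micromolar, and you would still be at four. Its droplets also withstand salt and glycerol. What dissolves them is arginine, perhaps because it competes for contacts that salt leaves alone. And the clock matters, because a day-old droplet takes more arginine than an hour-old one. If it turns fibrillar, you may never get it back.

So leave your two milligrams tagged. Cleave small portions at working concentration in 25 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP. Within an hour of seeing droplets, add pH-adjusted arginine to 0, 50, 100, 250, 500 and 750 mM, with equal protein in every tube. Set up high salt and glycerol too, since proteins differ.

Now look, spin and run a gel. Divide the supernatant's cleaved band by the band from the same volume of unspun sample. You want the least arginine that brings this ratio close to one. Please do run that gel, because the evidence here is microscopy on a few proteins, and these concentrations are only starting points.

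With so little material, I would then cleave in the chosen arginine, having checked that the protease tolerates it. Keep it in every column buffer and spin, or the droplets may return. You could also purify through the droplets, provided a trial pellet redissolves. In that case, cleave without arginine, pellet promptly, rinse briefly, resuspend at once in arginine and clarify. A concentrated stock may need extra, and you should save every fraction.

Measure on the day you cleave. For mass photometry, dilute immediately beforehand and give the blank and calibrants the same residual arginine. Try two residual levels, since arginine might loosen real oligomers. Finally, clarity does not prove folding, so compare mass, aggregates and ideally binding with protein that never condensed.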